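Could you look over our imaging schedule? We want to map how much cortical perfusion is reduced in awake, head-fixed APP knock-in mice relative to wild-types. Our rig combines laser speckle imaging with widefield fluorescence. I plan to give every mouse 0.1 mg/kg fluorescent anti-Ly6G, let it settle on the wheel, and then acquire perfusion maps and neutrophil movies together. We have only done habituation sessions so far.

The natural choice is to inject everyone and record both channels together, but that could flatten your genotype difference. Even this small dose can boost perfusion in amyloid mice, probably by reducing neutrophil sticking, while scarcely affecting wild-types. Speckle imaging would register that change too.

1. Acquire antibody-free maps first, and report the deficit from those.
2. Inject, then collect your neutrophil movies.
3. Keep mapping the same regions, include vehicle-injected mice of both genotypes, and test the genotype-by-treatment interaction. This check matters because the effect is thinly documented and labs' findings vary.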